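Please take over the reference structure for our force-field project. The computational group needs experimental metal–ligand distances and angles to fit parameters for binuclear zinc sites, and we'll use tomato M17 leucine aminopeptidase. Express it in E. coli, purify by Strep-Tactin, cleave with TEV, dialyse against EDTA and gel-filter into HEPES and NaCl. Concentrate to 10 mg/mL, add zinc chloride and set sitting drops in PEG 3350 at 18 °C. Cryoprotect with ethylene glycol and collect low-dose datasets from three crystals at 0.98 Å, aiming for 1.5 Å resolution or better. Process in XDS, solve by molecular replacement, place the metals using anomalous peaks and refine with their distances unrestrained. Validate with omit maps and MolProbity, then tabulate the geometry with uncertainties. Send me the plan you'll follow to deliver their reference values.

Reference geometry is only useful if each site contains the metal we assign to it. Radiation damage is one possible threat, but zinc is not readily photoreduced, and three low-dose datasets should expose damage to its carboxylate ligands. Restraint bias is handled by leaving metal distances free. At 1.5 Å, uncertainties of roughly several hundredths of an ångström should be achievable and can be carried into the fitting.

Metal loading needs more thought. Treating an anomalous peak as a complete zinc ion works well for tight, permanent sites, but M17 enzymes have two unequal sites, one of which exchanges readily and can accept magnesium or manganese. The tomato enzyme is strongly activated by manganese, so we cannot assume it fills both with zinc. Your preparation helps considerably: Strep-Tactin avoids nickel, EDTA removes accessible metals, gel filtration removes the chelator, and zinc is the only metal added back. Even so, stripping or reloading could be incomplete. At 0.98 Å, both zinc and manganese scatter anomalously, and a partly filled site still gives a peak. Its refined distances would average different coordination states, yet could pass omit maps and MolProbity and agree across all three crystals.

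Zinc inhibition would not itself disqualify the structure, since the group needs coordination geometry rather than turnover. The amount added does matter: 10 mg/mL is roughly 0.18 mM subunit, so filling both sites takes at least about 0.36 mM zinc.

I will follow your expression, purification, crystallisation and refinement plan, supplying zinc in modest excess, with one added precaution: verifying zinc identity and occupancy at each site before releasing values. After the main datasets, I will collect just above and below the zinc edge near 1.283 Å, then refine occupancies against the anomalous signal and check metal B factors against their ligands. Only sites with two essentially full zinc ions will enter the table. I am fairly confident in the route, with incomplete loading the main remaining risk.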